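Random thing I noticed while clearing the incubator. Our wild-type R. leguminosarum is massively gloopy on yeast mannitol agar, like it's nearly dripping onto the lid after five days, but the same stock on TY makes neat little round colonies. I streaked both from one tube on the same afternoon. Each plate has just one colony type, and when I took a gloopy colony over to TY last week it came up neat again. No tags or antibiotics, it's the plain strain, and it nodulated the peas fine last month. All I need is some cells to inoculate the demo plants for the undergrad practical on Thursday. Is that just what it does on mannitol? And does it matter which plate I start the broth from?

Yes, that's just what it does on mannitol. With plenty of carbon and little nitrogen, R. leguminosarum makes masses of exopolysaccharide, whereas on TY it makes much less. Your gloopy colony turning neat again shows that the medium is responsible.

Either plate is fine. I'd use the TY one, simply because a single colony is easier to pick. Put it into 5 to 10 mL of TY broth and shake at 28°C for about two days, so start on Monday or Tuesday. TY cultures also pellet more easily if you want to rinse off the medium.

On Thursday, dilute in sterile water until faintly cloudy and give each seedling about 1 mL at the base.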